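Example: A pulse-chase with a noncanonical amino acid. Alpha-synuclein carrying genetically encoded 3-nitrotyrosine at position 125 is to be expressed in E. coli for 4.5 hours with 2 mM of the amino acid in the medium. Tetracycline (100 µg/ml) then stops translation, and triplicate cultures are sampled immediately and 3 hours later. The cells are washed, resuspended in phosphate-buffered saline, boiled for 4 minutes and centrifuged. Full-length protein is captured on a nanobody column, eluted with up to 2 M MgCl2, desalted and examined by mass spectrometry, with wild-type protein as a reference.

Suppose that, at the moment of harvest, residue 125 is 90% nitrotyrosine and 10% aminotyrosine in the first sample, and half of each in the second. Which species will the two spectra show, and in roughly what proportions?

Following residue 125 from the harvested cell onward, the first place its proportions could shift is lysis, where released reductants or metals might convert more nitrotyrosine to aminotyrosine. That is a six-electron reduction, readily done by dithionite or active enzymes but poorly by cellular thiols. Boiling quickly inactivates the enzymes, and the buffer dilutes their cofactors and adds no reductant. To distort the result, several minutes of handling would have to rival hours of metabolism, which is unlikely with prompt, cold washes.

Next, one form could be left behind. Alpha-synuclein stays soluble on boiling, and this small change should not send either form into the pellet. A nanobody recognising residue 125 could discriminate, but selection of full-length protein with MgCl2 elution points to capture through the extreme C-terminal EPEA sequence, well clear of that site. Chains terminated at the amber codon flow through, and neither magnesium nor desalting should separate the two full-length forms.

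Finally, the spectrometer could misreport them. Ultraviolet MALDI can strip oxygen from nitro groups, but ordinary electrospray preserves them, and one substitution in 140 residues should barely change ionisation.

With intact-protein electrospray, you should therefore see the same two species in both spectra: nitrotyrosine protein at about 14,505 Da and aminotyrosine protein at about 14,475 Da, respectively 45 and 15 Da above untagged wild type. Expect roughly 90:10 nitro to amino in the first sample and 50:50 in the second, reflecting the composition at harvest.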